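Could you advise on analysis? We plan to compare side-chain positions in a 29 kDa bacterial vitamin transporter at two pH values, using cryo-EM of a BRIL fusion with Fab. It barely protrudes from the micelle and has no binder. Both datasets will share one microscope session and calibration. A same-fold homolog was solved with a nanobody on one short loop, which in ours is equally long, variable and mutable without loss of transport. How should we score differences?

Mismatched magnification often spoils such comparisons, but your shared calibration takes care of that.

I'm more concerned that both maps will be registered on a handle some distance from the region of interest. A handle that wobbles leaves that region smeared, however well the handle itself refines. BRIL junctions probably do wobble, even when designed as continuous helices. Your two transporter maps could then look alike merely because neither shows side chains, and you would wrongly report no effect of pH.

Before choosing a score, I'd try giving your protein the homolog's binding site. Swap in the whole epitope-bearing segment without linkers, preserve the helical register, and match the surrounding residues that hold it in shape. Give the homolog's nanobody the Fab-contacting framework residues of TC-Nb4, then enlarge it with NabFab and the anti-Fab elbow nanobody.

This can outperform BRIL, but the evidence comes from one protein of another fold, so treat it as a trial. Check activity against wild type and four-component coelution at both pH values. Then collect a pilot, and score differences only where the transporter's own density resolves side chains, excluding the grafted loop.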